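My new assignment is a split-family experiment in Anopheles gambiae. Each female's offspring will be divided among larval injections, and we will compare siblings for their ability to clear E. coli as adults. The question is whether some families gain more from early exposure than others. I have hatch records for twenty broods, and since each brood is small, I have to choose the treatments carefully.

I cannot compare gains among families unless the treatment produces a gain. One frozen batch of heat-killed bacteria would be wonderfully uniform, but it would probably protect nobody, and I would be ranking noise. Live E. coli or undegradable beads should remove over half the adult burden, seemingly because both outlast pupation.

I will therefore split each brood between sterile LB and fresh, live, tetracycline-sensitive E. coli, giving early fourth instars about 34,000 colony-forming units in 69 nL. Plating every suspension will reveal dose drift that could masquerade as a family difference.

Persistence is only a likely explanation, with little known across colonies. To examine it, pooled spare larvae will supply untreated, LB, live, heat-killed and microsphere groups in three independent rounds.

Five days after emergence, I will inject resistant E. coli, wait 24 hours, and plate each mosquito on tetracycline. My model needs treatment, sex, their interaction and family-specific treatment effects.

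Unchallenged spares will show whether bacteria linger or hemocytes stay high. Either would mean that I am comparing families for transstadial immune activation.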